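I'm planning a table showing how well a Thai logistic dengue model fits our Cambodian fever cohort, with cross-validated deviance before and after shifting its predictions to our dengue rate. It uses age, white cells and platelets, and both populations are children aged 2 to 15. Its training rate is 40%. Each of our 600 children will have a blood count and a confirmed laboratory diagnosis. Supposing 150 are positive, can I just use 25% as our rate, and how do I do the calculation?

The usual approach is to shift every prediction to the new site's prevalence, and its weak point is that the prevalence may have to be guessed from the predictions themselves. When these models move between Southeast Asian populations, guessing by expectation-maximisation typically comes out about a fifth too high in relative terms, and averaging the scores can also be well off at a particular hospital.

Your rate, however, will be a count of confirmed diagnoses across the whole cohort being scored. The model plays no part in producing it, so that problem does not arise. Use 25% and build the table as planned.

1. Run the original model to get each child's probability p.

2. Calculate the shift, logit(π) − logit(t), where logit(x) = ln[x/(1 − x)], π is your prevalence and t is the training prevalence. With π = 0.25 and t = 0.40, it is −0.693.

3. Add the shift to logit(p), and call the result z. The adjusted probability is q = 1/(1 + exp(−z)). With your numbers this halves everyone's odds, so a prediction of 0.60 becomes about 0.43.

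4. For your cross-validated column, divide the children into ten folds. Hold out each fold in turn, count π in the other nine, and apply the resulting shift to the held-out children. This keeps a child's diagnosis out of that child's own prediction.

5. Calculate deviance as −2 × Σ[y ln(q) + (1 − y) ln(1 − q)], using the held-out predictions, with y = 1 for dengue and y = 0 otherwise. Repeat with p in place of q for the unadjusted column. The lower value marks the better fit.

Put the two deviances side by side, and report 25% as the cohort's confirmed prevalence.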